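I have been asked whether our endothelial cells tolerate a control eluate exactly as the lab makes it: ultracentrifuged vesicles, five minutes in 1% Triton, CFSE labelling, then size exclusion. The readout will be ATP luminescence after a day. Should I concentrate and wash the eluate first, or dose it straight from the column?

This is a supposedly destroyed sample, and detectable material often comes through such processing. Alkaline bacterial extracts can still supply DNA for sequencing that needs paired strands, though nobody knows how. Likewise, this Triton step can leave cellular fluorescence near untreated levels, whether from vesicles or aggregates.

That misleads only if I treat the eluate as particle-free. My question is whether it harms cells, whatever it contains, and I am not reading fluorescence. Any survivors belong in the test, and washing would change the thing being tested.

I will dose straight from the column at the usual volume, give parallel wells the same volume of buffer, and compare ATP the next day.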